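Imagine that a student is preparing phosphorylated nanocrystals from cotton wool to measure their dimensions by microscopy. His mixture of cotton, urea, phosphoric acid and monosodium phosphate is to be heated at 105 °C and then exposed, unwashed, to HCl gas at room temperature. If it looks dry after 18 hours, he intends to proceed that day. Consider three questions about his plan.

**1. What happens when cotton from a shortened cure meets the gas?**

It turns black almost instantly, and the damage cannot be undone. Looking dry does not mean that the cure is complete.

**2. Should he stop heating if the surface becomes slightly brown?**

No. A full cure normally leaves a little surface color over a colorless bulk, and HCl deepens it only slightly.

**3. Which schedule should he follow to avoid blackening?**

He should keep the mixture in a vented oven at 105 °C for all 72 hours, however early it dries.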